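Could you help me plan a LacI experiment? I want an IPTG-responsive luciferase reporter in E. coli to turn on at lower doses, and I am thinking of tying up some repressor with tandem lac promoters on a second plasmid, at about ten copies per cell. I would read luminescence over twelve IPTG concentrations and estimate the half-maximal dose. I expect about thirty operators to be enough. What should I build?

Two arrays with equal operator counts can give different dose-responses. For TetR in E. coli, bare operators have more effect than operators in intact promoters. They are my first choice for LacI too, but with a different repressor you need to confirm the ranking.

Build thirty lac operators with varied 10–30 bp spacers, no sigma factor binding elements and a terminator after the array. Put your thirty-operator promoter version on the same backbone, giving about 300 sites per cell for each. Titrate both alongside the empty backbone, which can itself affect light output and growth.

Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is IPTG concentration, αk is leak, k is amplitude, K is the half-maximal dose and n is steepness. Disregard K for nearly flat curves. Watch leak closely, because in TetR sensors extra sites raise it and eventually erase the response.

Then make several lengths of the stronger design, checking them by digest after passaging. Keep the shortest that reaches your target dose with tolerable background.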